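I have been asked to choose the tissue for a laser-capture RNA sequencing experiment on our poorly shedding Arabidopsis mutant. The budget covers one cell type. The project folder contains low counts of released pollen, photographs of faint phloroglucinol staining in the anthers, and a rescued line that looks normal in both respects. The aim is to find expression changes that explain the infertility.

Most people would pick the endothecium, assuming that poor lignification keeps the anthers shut. I could waste the budget that way. The dye chiefly reports coniferaldehyde, so pale anthers may keep their lignin autofluorescence, split on time and simply contain dead pollen. Rescue cannot tell me whether one trait causes the other.

Before choosing, I will compare stage 11 to 13 sections and Alexander-stained whole anthers with wild type, in three biological replicates. Purple grains trapped behind an unopened stomium would support sampling the wall. Normal opening with collapsed green grains would redirect me to pollen development.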